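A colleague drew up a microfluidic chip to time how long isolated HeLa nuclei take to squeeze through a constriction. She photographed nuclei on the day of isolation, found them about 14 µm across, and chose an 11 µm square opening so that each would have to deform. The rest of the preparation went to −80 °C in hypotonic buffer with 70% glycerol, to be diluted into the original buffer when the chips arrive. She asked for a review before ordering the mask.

Fast transits through this chip could be read as softness when the nuclei barely touch the walls. Nuclei stored this way can stay about a quarter narrower after dilution, making hers roughly 10 µm across, smaller than the opening.

Before ordering, she should thaw an aliquot, measure at least 20 nuclei suspended in running buffer at her working delay, and size the constriction from those widths. The estimate rests on limited evidence from adhered nuclei, so her measurements take precedence. All samples she compares should share one storage history.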